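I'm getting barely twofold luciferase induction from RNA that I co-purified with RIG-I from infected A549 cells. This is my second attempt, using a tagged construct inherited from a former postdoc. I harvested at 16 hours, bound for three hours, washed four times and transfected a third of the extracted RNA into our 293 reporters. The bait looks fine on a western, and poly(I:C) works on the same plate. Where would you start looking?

I'd start by sequencing the whole inherited plasmid, since an RNA-binding or Walker B mutant of RIG-I would look normal on a western. Meanwhile, transfect 100 to 500 ng of total RNA from infected and uninfected cells, alongside a short 5′-triphosphate hairpin. That separates the other main possibilities.

1. If the hairpin fails, your reporters probably have too little RIG-I. Poly(I:C) can act through MDA5 or TLR3, so it doesn't settle this. Express a little RIG-I, or prime overnight with about 100 U/mL interferon and wash it out, watching the background.
2. If the hairpin works but infected-cell RNA doesn't, there is little ligand to capture. Check the titer and fraction infected, raise the MOI and compare 8, 16 and 24 hours. Sendai Cantell is a good positive control.
3. If both work, you are losing RNA in the pulldown. Confirm that bait reaches the eluate, bind for 60 to 90 minutes at 4 °C with RNase inhibitor, wash three times quickly in 150 mM salt, and precipitate with glycogen. Compare viral RNA in input, unbound and eluate by RT-qPCR to locate the loss.

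Include a tag-only pulldown next time. If the sequence shows a Walker B mutation such as E373Q, switch to wild type. Without ATP hydrolysis, RIG-I gets stuck on abundant host RNA, especially 28S rRNA, which probably crowds out viral ligands. The pulldown can then yield plenty of RNA with activity near background.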